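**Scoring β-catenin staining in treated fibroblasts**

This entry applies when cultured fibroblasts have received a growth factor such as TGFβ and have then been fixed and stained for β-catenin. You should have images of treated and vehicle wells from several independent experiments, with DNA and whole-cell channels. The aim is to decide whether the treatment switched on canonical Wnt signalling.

1. Score the nuclear:cytoplasmic ratio. A treatment that builds up β-catenin across the cell also brightens nuclei, even when Wnt transcription stays off. Division cancels a proportional rise.
2. Include APC knockdown and non-targeting siRNA. True activation stabilises cytoplasmic protein too, so you need to see how much the ratio can move.
3. Mask each nucleus and cell, and treat the remainder as cytoplasm, so that every cell supplies its own reference.
4. Subtract each compartment's secondary-only background from its mean, then divide nucleus by cytoplasm. Leftover background drags ratios towards one.
5. Compare experiment-level summaries with their matched vehicles, because cells sharing a well are not independent. Show both intensities as well.
6. Read a rise in both nuclear signal and ratio as support for activation. Record general brightening with a level or falling ratio as accumulation without nuclear enrichment. "Active" β-catenin and LEF1 cannot overrule this, since TGFβ can raise them regardless.
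7. Verify with AXIN2 or TOP/FOP in matched serum. Findings differ between laboratories, and your line may respond differently.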